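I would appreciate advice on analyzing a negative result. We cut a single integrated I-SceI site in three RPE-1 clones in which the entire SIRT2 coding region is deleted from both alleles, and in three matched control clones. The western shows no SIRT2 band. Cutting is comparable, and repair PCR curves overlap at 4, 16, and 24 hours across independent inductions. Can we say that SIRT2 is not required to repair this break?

Yes, provided the comparison is precise enough. Normal repair can mislead after a knockdown, because a small surviving pool may still supply one break even when the blot looks convincing. Your clones lack the coding region on both alleles, so they have no SIRT2 to recruit. Measuring its occupancy at the cut would add nothing, and you can analyze the data as usual.

1. Normalize the repair PCR signal to an uncut reference locus in each sample.
2. Calculate the fraction repaired as (intact fraction at that time minus intact fraction at the end of induction) divided by (1 minus intact fraction at the end of induction).
3. Average the inductions within each clone, then compare genotypes using clones as the biological replicates.
4. Plot every clone and report the difference at each time with its confidence interval.

If those intervals exclude a defect large enough to matter, state that SIRT2 is not required for repair of this break in these cells, as measured by your PCR over 24 hours.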